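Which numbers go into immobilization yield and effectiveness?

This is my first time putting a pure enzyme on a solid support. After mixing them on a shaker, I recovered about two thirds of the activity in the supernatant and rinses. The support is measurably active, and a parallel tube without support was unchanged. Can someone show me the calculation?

Activity can leave a solution by two routes: enzyme binds, or shaking with the support inactivates it while it stays dissolved. Your parallel tube cannot distinguish them. Confusing them can inflate yield about twofold and halve effectiveness, though how widely that size applies is unknown.

Find out by assaying protein, with support-shaken buffer as your blank. Provided there is no precipitate, bound mass is input protein minus protein in the supernatant and rinses. Yield is bound mass over input mass. Effectiveness is total support activity over expected activity, meaning bound mass times starting specific activity.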